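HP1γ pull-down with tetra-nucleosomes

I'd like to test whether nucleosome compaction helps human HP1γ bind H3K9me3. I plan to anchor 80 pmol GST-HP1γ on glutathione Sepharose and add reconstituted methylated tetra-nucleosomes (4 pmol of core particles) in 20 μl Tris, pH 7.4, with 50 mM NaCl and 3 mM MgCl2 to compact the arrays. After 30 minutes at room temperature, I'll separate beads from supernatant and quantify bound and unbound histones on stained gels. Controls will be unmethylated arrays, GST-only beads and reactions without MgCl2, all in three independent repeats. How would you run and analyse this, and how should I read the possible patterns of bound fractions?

Suppose we wrongly credit compaction although every control behaves. Magnesium might have multimerised HP1γ instead. But HP1γ is already dimeric, GST-linked and crowded on beads, so 3 mM magnesium would have to add considerable avidity to an anchored, multivalent bait. That seems unlikely.

Could the arrays associate and pellet? Long arrays can at this concentration, but tetramers do so less readily, and 50 mM NaCl opposes it. Methylated arrays on GST-only beads with magnesium would expose precipitation, and a bead-free spin checks it cheaply.

So we run as planned, crossing both array types with both bead types, with and without magnesium. We keep each reaction's magnesium level during brief washes, calculate bound over total recovered histone, check recovery against input and subtract the matching GST background. Then we compare the methylated-minus-unmethylated difference between buffers.

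If magnesium widens that difference, as I'd expect, we have support for compaction helping H3K9me3 binding. Mononucleosomes showing no such gain would strengthen that attribution. An unchanged difference means no detectable benefit, provided capture isn't saturated. Equal gains on both arrays indicate methylation-independent binding, while gains on GST-only beads indicate sticking or precipitation. If nothing binds, we check the bait with an H3K9me3 peptide before concluding anything.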